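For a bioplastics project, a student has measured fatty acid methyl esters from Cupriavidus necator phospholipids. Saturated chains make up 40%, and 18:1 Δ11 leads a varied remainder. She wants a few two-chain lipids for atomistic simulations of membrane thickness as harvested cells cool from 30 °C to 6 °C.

Each two-chain lipid yields two esters. If a fraction p of lipids carries one saturated chain and the rest carry none, measured saturation is p/2. Hence p is 0.8, and 20% of her lipids need two kinked chains.

That count ignores chain variety, which also hinders packing. Keeping only dominant native chains can therefore still over-order the cooled bilayer. Central kinks hinder packing more, so she should substitute 18:1 Δ9 for Δ11. Because reports on this compensation conflict, she should verify thickness and order against full-composition simulations down to 6 °C.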